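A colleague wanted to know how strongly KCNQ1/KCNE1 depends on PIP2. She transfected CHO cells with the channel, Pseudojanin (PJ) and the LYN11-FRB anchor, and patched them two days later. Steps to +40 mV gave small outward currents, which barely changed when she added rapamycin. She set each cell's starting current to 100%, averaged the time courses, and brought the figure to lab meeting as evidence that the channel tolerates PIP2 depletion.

The currents were already small before rapamycin arrived. PJ is always catalytically active, and it probably reaches membrane lipids without being recruited. Together with its anchor, it can remove nearly all KCNQ1/KCNE1 current before recording begins. Setting the remainder to 100% hides that loss, so a very sensitive channel can look insensitive. Other labs have used recruitment successfully with KCNQ channels, so she needs to test this explanation in her own cells.

1. She should prepare channel-expressing cells with nothing added, phosphatase-dead PJ plus anchor, PJ plus anchor, and PJ alone. Each single-activity variant plus anchor will help separate PIP2 from PI4P effects.
2. She should choose cells by fluorescence and keep those with tiny currents, since they may be the most affected.
3. She should record 10–25 cells per group without rapamycin, always two minutes after break-in.
4. The decisive step is to divide end-of-pulse and peak tail currents by capacitance and calculate, at each voltage, basal inhibition = 1 − (mean test density / mean dead-control density).
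5. She should compare the dead control and PJ alone with channel-only cells, then compare PJ with and without anchor to estimate the anchor's contribution.
6. If baselines match, she can add rapamycin and compare after/before ratios with time-matched dead controls. If they are reduced, she should report the loss and apply any rapamycin result only to the surviving current.
7. If too little remains, she can try a voltage-sensitive phosphatase. Lower or briefer PJ expression might also help, with a fresh baseline check.

Measuring surface and total channel protein, with an export blocker as a positive control, will distinguish silent channels from missing ones. A PIP2 reporter such as Tubby cannot vouch for the baseline, because it can stay at the membrane while current is suppressed. A basal loss would suggest low apparent PIP2 affinity, although it would not measure it.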